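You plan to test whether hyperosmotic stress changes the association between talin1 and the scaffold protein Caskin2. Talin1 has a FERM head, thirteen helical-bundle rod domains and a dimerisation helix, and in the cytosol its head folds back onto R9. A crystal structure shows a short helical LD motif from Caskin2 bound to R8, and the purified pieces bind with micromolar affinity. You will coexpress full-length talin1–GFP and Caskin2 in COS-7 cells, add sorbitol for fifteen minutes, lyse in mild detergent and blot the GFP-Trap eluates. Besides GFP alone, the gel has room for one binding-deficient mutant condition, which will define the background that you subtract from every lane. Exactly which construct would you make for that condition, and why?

Consider what this lane has to do. Its signal will be subtracted from every other lane, so any real binding left in it will be counted as background. The mutant must lose the interaction between the full-length proteins, which is more than the crystal structure describes.

The tempting choice is to mutate the groove on talin R8. But the structure shows only that R8 can bind this motif. Talin has thirteen rod bundles, several of which accept LD-type helices in a similar way, and a micromolar interaction need not be very selective. With both proteins overexpressed and talin dimerised, another bundle could hold Caskin2 after R8 is disabled. If stress exposes such bundles, you would subtract part of the very response you want.

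Deleting R8 is no better, because it is inserted into R7 and lies near the autoinhibitory contact on R9, so you might also change talin's conformation.

Now turn to Caskin2. It has one identified binding helix, and disabling that should remove binding to every bundle that recognises it, while leaving the bait identical between lanes. Could the change misfold Caskin2? That is unlikely for a short motif that binds as an isolated piece. Could a second contact exist? It could, but nothing given points to one. Weak binding may be lost during washing, although that affects sensitivity and does not favour either mutant.

I would make full-length Caskin2 with the leucine of the LD pair and the next most deeply buried hydrophobic residue in the structure both changed to aspartate, and coexpress it with wild-type talin1–GFP. Charges on that face should prevent docking more reliably than alanines. Treat this sample with sorbitol, since shrinkage may increase nonspecific carryover, and confirm that its input level matches wild-type Caskin2. I am fairly confident that this is the right partner to mutate, though complete loss of binding remains an expectation until you see the blot.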